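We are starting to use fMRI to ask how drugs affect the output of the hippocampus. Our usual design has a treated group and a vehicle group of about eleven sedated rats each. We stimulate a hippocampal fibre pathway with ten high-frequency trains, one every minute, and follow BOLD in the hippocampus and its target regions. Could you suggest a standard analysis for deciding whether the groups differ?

Signals like these arise when each train drives neurons and local blood flow follows. In about half of sessions, firing apparently outlasts the first train, and hippocampal BOLD remains elevated. Those animals respond differently even many trains later, so deleting the opening response solves nothing. With eleven per group, chance imbalance typically shifts a pooled comparison by about a fifth of the gap between states, and mixing adds variance.

Make classification your first task. Have someone unaware of treatment view hippocampal traces normalized to the initial baseline, with slow changes preserved. If first-response recovery times form two clusters, cut between them and carry that label to all regions.

Next, convert responses to percent change from the previous 12 seconds and average trains five to ten for each rat. Compare drug with vehicle within each class, for amplitude and time to peak, expecting only five or six animals per cell.

Always give class counts and the unsplit comparison, because a drug that alters afterdischarge probability can bias the split one. Support comes from small medetomidine groups, so check your labels with field recordings where possible.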